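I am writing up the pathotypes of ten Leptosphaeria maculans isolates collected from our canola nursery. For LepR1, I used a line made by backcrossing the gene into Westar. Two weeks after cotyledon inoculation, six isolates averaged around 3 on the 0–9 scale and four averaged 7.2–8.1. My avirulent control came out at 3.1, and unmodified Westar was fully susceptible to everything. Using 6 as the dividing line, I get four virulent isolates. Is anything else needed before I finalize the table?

Those four need another test and should appear as undetermined for now. LepR1 can respond so feebly in Westar material that an avirulent isolate scores 7 or 8, although a stronger background would hold it near 3 or 4. Only some isolates behave this way, which is why your control at 3.1 does not settle the matter.

1. Get verified, homozygous Topas-LepR1 seed and its Topas parent. Changing the background matters most, and simply scoring your present line earlier will not substitute for it.
2. Inoculate both with the four isolates, several known avirulent isolates and one virulent isolate. On Topas-LepR1, those controls should give about 2–5 and over 8, respectively. Base your cutoff on them.
3. Assess roughly 32 lesions from eight seedlings at 10 and 14 days, noting mixed reactions or late collapse. Redo any isolate that fails to pass about 8 on Topas.
4. Write "virulent" where both hosts are similarly diseased, and "avirulent" where only Topas succumbs.

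These ranges come from limited evidence, so trust your own controls and do not adjust the old scores arithmetically.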